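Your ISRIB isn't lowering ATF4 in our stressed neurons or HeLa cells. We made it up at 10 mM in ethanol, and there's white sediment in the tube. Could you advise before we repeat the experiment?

The ISRIB most likely never dissolved. It is poorly soluble in ethanol, so your cells probably received very little.

Make a fresh stock from powder at 2 to 5 mM in anhydrous DMSO, warming to 37°C and sonicating until clear. Dilute to 200 µM in DMSO, then 1:1,000 into warm medium for 200 nM. Add it 30 to 60 minutes before stress, and store stock aliquots at −20°C.

Before using more neurons, test HeLa cells with 25, 100 and 300 nM thapsigargin for four hours, with and without ISRIB. Strong stress overwhelms ISRIB, so reduce your stressor if only the lower doses respond. Blot for ATF4, since phospho-eIF2α shouldn't fall. If nothing responds, try a fresh lot alongside a PERK inhibitor as a positive control.

In some neuronal cultures, though not all, working ISRIB leaves ATF4 high while partly restoring translation. If only HeLa responds, check puromycin incorporation in the neurons.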